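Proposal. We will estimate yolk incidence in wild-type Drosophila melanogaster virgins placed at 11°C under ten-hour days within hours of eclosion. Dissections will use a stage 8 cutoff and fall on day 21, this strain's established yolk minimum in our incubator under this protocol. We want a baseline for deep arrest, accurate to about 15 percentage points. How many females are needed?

Review. One endpoint after lengthy treatment can mislead, because responses may fade while treatment continues. In these flies, yolk appears in roughly half by one to two weeks, dips near three, and returns in about half by six to nine without warming. Underestimating arrest that way requires sampling outside the strain's temporary window. Your date is its established minimum, so the single endpoint is sound.

Use four independent groups of about ten. The standard error is sqrt(p(1−p)/n), so forty females give a 95% margin of about 15 points at worst, before variation between vials. Dissect them all on day 21 as proposed.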